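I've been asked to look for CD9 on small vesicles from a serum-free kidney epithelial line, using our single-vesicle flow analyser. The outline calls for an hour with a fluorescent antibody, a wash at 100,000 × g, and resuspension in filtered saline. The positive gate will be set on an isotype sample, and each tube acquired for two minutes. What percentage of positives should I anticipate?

The gate will be drawn with one reagent and then applied to another. That assumes they leave equal amounts of stray label behind. But reagents differ in how they stick and clump, and whatever extra survives the wash gets scored as target.

In my tubes, antibody could adhere to vesicles, and the spin could bring aggregates down with them. After a wash at this speed, even vesicles without CD9 can appear mostly positive. I can't tell how badly our antibody will behave, so I could get a high percentage whatever the truth, and overstate how many vesicles carry CD9.

Beating the isotype won't establish specificity, and neither would a clean antibody-only tube, which offers no membranes to stick to. I need vesicles from confirmed CD9-negative cells, ideally including a knockout of this line. I'll process equal amounts identically with the same filtered, titrated antibody, and carry antibody alone through the spin too. If the negatives look positive, I'll switch to size-exclusion or TIM4-affinity washing, which should bring them down to a few percent. Whichever wash I use, I'll accept only an excess over the negative vesicles that consistently outstrips their variation between preparations.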